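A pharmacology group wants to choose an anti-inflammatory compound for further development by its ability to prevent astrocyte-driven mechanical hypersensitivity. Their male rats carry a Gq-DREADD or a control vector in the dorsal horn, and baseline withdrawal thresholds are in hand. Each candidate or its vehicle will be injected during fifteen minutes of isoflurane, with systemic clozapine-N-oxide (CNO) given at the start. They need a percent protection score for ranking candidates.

Begin with what produces the signal. CNO activates astrocytes, and concurrent Aβ input from touch and movement appears to determine the synaptic consequence. With input, nociceptive transmission strengthens and thresholds fall. Without it, transmission weakens and thresholds tend to remain near baseline, even after waking.

For each treatment, define E as the mean threshold change in DREADD rats minus the mean change in control-vector rats, all given CNO. Then:

Protection (%) = 100 × (1 − E_candidate / E_vehicle).

This requires a clearly negative E_vehicle. The proposed anesthesia can bring it close to zero, making the ratio mostly noise. An inert compound could look protective because there was nothing to prevent, and extra rats would not fix that.

Therefore, deliver candidates first, allow full recovery from any anesthesia, and inject CNO into awake, habituated animals that can move straight away. Confirm hypersensitivity in a vehicle pilot, and size groups from its variability before ranking anything. Record activity for fifteen minutes or more, since a sedating candidate might mimic protection by reducing movement. That possibility is an inference needing its own check.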